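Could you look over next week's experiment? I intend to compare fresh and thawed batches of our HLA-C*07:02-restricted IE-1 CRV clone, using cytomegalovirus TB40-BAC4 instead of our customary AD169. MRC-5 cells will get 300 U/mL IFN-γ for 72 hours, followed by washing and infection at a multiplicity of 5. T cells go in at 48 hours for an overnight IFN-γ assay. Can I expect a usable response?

Yes, keep your design. That change of strain can leave HLA-A*02:01-restricted pp65 clones at background when they are added at 48 hours, an outcome that varies by lab and calls for a pilot with those cells. Your clone sees CRV on HLA-C*07:02, and that response to TB40-BAC4 is unimpaired in MRC-5 pretreated as you describe.

Plate equal numbers of viable fresh and thawed cells on the same infected preparation, with your ordinary uninfected and peptide-loaded wells. Collect supernatants the next morning, subtract background and compare the batches.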